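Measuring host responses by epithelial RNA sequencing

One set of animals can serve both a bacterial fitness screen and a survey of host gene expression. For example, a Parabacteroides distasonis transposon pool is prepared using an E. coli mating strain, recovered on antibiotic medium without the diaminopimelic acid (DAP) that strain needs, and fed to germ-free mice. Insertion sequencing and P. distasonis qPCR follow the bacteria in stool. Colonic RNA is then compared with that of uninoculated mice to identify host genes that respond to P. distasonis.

The epithelium responds to every organism present, and that may include the mating strain. This donor is usually antibiotic-resistant and sometimes persists despite DAP starvation. In an empty gut, E. coli capable of growth commonly reaches a billion cells per gram. Neither species-specific qPCR nor insertion reads mapped only to P. distasonis will reveal it.

Two checks should therefore precede interpretation of the gene list. First, grow samples of the final inoculum in air, which excludes P. distasonis, on agar with and without DAP. DAP-dependent colonies point to the donor, and DAP-independent ones to an escapee or another contaminant. Second, even with clean plates, submit the existing stool DNA for shotgun taxonomic profiling beside germ-free samples, extraction blanks and a donor-spiked sample. Since dead cells also leave DNA, support positives with donor-specific markers and culture.

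When only P. distasonis appears, report monocolonisation and the detection limit. When the donor also appears, give both loads, describe the expression changes as responses to a mixture, and retest the key genes in mice given pure P. distasonis.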